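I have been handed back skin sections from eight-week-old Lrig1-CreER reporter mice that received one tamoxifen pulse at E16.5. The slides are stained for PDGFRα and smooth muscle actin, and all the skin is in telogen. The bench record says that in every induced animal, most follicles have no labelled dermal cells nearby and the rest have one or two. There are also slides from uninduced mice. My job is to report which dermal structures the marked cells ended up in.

Most people would start by treating this as an upper dermal trace and looking for label in that lineage's structures. Is there any reason for me to do otherwise?

That expectation fails when recombination is efficient. An E16.5 pulse then also marks many dermal sheath cells, fibroblasts in the reticular layer and occasional Sca1+ cells among the adipocytes. The dose alone would not tell me whether that applied, but the bench record does. Most follicles have no labelled dermal neighbours at all, so induction was sparse. I can expect label mainly in arrector pili and dermal papilla, and go ahead with the usual reading.

First, I will look through the uninduced slides. With so few positive cells, I need to know how many could have arisen without tamoxifen.

Second, I will outline papillary dermis, dermal papilla, arrector pili, dermal sheath, reticular dermis and the adipocyte layer with the reporter channel hidden. Smooth muscle actin stains both the muscle and the sheath, so I will tell them apart by position and shape.

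Third, for each fibroblast compartment in each mouse, I will divide the number of reporter-positive PDGFRα+ cells by the number of all PDGFRα+ cells. Arrector pili cells and mature adipocytes get their own tallies. Labelled follicle epithelium stays out of the count.

Fourth, I will sample several well-spaced sections per mouse, because rare cells are easy to miss. I will give raw counts beside the fractions and treat the mouse as the replicate.

If the label sits mainly in the muscle and papilla, I will report a contribution to those upper lineage structures and state that labelling was sparse. The question is only where these marked cells went, so the slides in hand are enough. I will begin with the controls this afternoon.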